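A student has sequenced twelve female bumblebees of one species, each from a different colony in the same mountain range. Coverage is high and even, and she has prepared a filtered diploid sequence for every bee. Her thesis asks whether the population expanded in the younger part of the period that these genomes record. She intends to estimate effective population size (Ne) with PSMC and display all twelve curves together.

**1. Which runs does she need, and why is one per bee insufficient?**

She needs `-p` values of `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for every bee, with otherwise matching options. Subdividing the first interval can either abolish or manufacture a recent peak, depending on the genome. Any uniform choice might therefore mimic expansion in some bees.

**2. Suppose one bee spikes only without subdivision, while another spikes under both subdivided patterns only. What should she keep?**

She should keep a subdivided run for the first and the undivided run for the second. Both spikes are probably artifacts, since each vanishes under some pattern. Two subdivided runs can share the same error. Her rule is to minimize single-interval spikes per bee, measured as Ne divided by the larger neighboring Ne, and to report each choice.

**3. What would justify discussing expansion?**

The rise should cover several intervals, survive the pattern comparison and bootstrapping, and predate roughly the last thousand generations. Structure or admixture could still explain it. Because a smoother curve is not proven correct, she should also consult a multi-genome method such as SMC++.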